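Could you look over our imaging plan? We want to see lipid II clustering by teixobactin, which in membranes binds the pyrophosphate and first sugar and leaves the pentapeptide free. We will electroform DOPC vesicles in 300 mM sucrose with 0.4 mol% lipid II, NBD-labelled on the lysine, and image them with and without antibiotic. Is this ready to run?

You are letting a dyed molecule speak for the natural one, and a dye can get in the way when it sits on a part needed for function. Even a small tag on one end of a light-driven ion pump can abolish its current. With lipid II, the lysine label can hide clustering by a defensin that engages the pentapeptide, probably by interfering with binding or assembly.

That problem needs a ligand that uses the stem. Teixobactin leaves it free, and is known to cluster this probe. Go ahead as written: add the vesicles to teixobactin in 300 mM glucose on BSA-coated slides, excite at 488 nm, and look for patches that the untreated vesicles lack.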